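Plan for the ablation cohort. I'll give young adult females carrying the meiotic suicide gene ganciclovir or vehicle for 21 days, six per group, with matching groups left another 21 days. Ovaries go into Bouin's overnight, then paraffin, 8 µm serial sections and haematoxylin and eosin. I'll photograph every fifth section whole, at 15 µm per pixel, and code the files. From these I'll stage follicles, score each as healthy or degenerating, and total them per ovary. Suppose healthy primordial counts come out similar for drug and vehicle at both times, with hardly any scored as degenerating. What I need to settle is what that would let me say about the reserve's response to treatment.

Before interpreting those counts, compare the follicle with the pixel. A mouse primordial follicle is roughly 15–20 µm across, so at 15 µm per pixel it occupies only one or two pixels. Recognising it requires seeing an oocyte surrounded by flattened granulosa cells a few micrometres thick at most. Calling it degenerating requires details such as a condensed nucleus or shrunken cytoplasm. Your images will record none of these, although large growing follicles will be visible, and enlarging the files will not recover them.

Observer subjectivity is a fair concern, but with adequate images, coding and fixed criteria would usually keep it from creating a group difference. Here the limitation is more basic. Any observer would be guessing which specks are follicles, and those errors would pull both groups towards the same count. Even a large loss could be missed, and you would score hardly any degeneration whether or not it was happening.

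Even at good resolution, dying primordial follicles are cleared quickly and are hard to catch with haematoxylin and eosin. Few degenerating profiles would therefore be weak evidence against earlier death, so the number surviving should be your main endpoint.

As planned, the result would let you say essentially nothing about the reserve's response, and in particular it would not show that the reserve was spared. Your fixation and sectioning are suitable, so count directly with a 40× objective or scan the same slides at about 0.25–0.5 µm per pixel. Count only follicles with a visible oocyte nucleus in every fifth section, and apply the same sampling correction throughout. If counts remain similar with narrow confidence intervals, you can say that treatment caused no substantial net loss at either time. Saying that the targeted cells are dispensable would also require evidence that they were ablated.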